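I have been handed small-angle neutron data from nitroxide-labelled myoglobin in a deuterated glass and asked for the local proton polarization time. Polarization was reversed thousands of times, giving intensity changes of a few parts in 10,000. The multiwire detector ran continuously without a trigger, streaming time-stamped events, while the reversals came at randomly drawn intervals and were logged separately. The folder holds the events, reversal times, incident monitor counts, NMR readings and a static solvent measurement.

With a signal this small, I first ask whether anything in the detector would repeat in step with my time bins. That happens when a trigger drives hardware framing and the pixel response follows it. The modulation can approach a part in a thousand, imitate transmission changes in beam spots and spread along wires to low Q. It survives mean subtraction and calls for an identically cycled blank.

Here, though, the detector had no frame sequence. It ran freely, and the reversals came at random times. Any rhythm in its readout falls at unrelated phases when I align the events on those reversals, so it averages down. I have no reason to request a cycled blank, and the ordinary reduction will do.

1. I will mask the beamstop region and dead pixels, then apply the usual efficiency and solid-angle corrections.

2. I will sort events by time since the latest reversal, keeping the two directions separate. Because the intervals vary, late bins receive less exposure, so I will divide each bin by its own accumulated incident monitor counts.

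3. I will average radially to get I(Q,k) for each bin k, carrying the counting errors through.

4. I will calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, taking the mean over all bins in both directions. This removes static scattering from the cell, solvent and protein. The solvent file is needed only for the static protein curve.

5. I will fit Z with the local polarization model, driven by the logged reversal times and with its own mean removed in the same way. I will include polarization-dependent incoherent scattering and constrain the bulk polarization with the NMR readings.

6. I will inspect the residuals against Q and time, and compare the first and second halves of the run for drift.

If the fit describes the data, I will report the time constant with its fitted uncertainty.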